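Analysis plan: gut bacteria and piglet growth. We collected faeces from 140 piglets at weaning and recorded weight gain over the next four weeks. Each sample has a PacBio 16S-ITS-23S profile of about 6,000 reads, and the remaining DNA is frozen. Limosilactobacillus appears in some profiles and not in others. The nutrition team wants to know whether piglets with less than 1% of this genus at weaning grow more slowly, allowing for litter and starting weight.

The growth comparison depends on putting piglets in the right groups, so no animal will enter the low group on a long-read zero alone. Sampling theory suggests a 95% ceiling of 3/6,000, or 0.05%, but the actual bound is about 3/(N × r), where N is read count and r is recovery relative to the community. Because r can approach zero, a genus making up 10% or more of one piglet's community can yield no reads while appearing in its littermates.

1. We will take a mock community containing pig-derived Limosilactobacillus from extraction through classification and check that every member appears. A pass will apply only to those strains.
2. We will classify reads before length filtering and denoising, and examine unassigned variants and related genera. An empty search will leave amplification failure open.
3. Group assignment will rest on short-read 16S sequencing of all the frozen extracts with different primers, accompanied by known positives and extraction blanks. This step has first call on the budget.
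4. A signal clearly above the blanks will mark a long-read zero as false, and the short-read abundance will determine the group. Piglets negative in both assays will count as low only if the short-read assay's validated detection limit is below 1% of 16S copies.
5. Zeros that cannot be retested will be recorded as "not detected, abundance unknown", with their read counts, and left ungrouped.

We will then model weight gain on group and starting weight, with litter as a random effect. Long-read prevalence will be reported as a minimum. Long-read diversity and other genera's percentages will not serve as covariates, since dropout can lower the former and inflates the latter.

Laboratories differ in whether they see such losses, so we will tabulate agreement between our two assays before fitting the model.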